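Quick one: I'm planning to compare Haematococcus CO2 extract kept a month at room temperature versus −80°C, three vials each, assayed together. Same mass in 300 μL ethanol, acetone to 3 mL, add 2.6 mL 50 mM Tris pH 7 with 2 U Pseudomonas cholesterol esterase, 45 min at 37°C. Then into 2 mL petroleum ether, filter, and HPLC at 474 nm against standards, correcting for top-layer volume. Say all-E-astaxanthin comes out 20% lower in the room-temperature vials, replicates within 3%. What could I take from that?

I'm comparing free all-E-astaxanthin released from esters, so my first question is whether the enzyme treats both sets alike. Free standards can't reveal incomplete hydrolysis, and a shortfall cancels only if it is proportionally the same in both. Could oxidised lipids in the warm vials slow the esterase? Conversion would have to drop from, say, 95% to 76% to explain the whole gap. With the same mass of the same oil, heavily diluted and given the same enzyme dose, I think that is unlikely. It would also leave conspicuously larger late-eluting ester peaks, which I can look for in the same runs.

Next I wonder about the top layer, since acetone partitions into it and petroleum ether evaporates. But the volume is corrected for and the solvents match, so I see no route to a consistent 20% bias. Modest isomerisation during the 37°C incubation should likewise affect both sets similarly.

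That leaves what losing all-E means. Storage can destroy the pigment by oxidation or convert it to 9Z and 13Z isomers. Either could contribute appreciably, and both are real losses of the compound being measured.

I'd conclude that a month at room temperature left about 20% less all-E-astaxanthin, free plus esterified, than storage at −80°C, for this extract in these vials. That is well beyond the replicate scatter and a good reason to store it cold. Before calling it a 20% loss of total astaxanthin, I'd check whether the Z peaks grew to make up part of the difference.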